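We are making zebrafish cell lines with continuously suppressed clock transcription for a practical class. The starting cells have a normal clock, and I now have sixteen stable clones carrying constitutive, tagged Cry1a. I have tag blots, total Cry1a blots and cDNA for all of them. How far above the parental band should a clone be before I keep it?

A repressor that curbs its own gene and its stabilizing partners can become more active while its total protein falls below parental, even with far more mRNA. Set no abundance threshold, therefore, even for triage. Test every clone containing full-length tagged Cry1a for a direct target such as per1b, harvesting parental cells alongside under identical lighting. Calculate 2^(−ΔΔCt) with a stable reference outside glycolysis, and retain clones consistently repressed beyond control scatter. The protein decrease has only limited support, from mammalian cells, so check several independent clones to learn what yours do.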